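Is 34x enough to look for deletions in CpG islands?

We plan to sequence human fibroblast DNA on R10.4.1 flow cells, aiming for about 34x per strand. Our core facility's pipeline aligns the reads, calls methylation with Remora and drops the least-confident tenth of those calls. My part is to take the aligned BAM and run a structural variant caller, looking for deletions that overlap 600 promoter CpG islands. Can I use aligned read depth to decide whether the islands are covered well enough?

Most people would start by running a depth tool over the target intervals, and for your job that is the right thing to do.

There is a similar-looking job where it would mislead. When methylation calls from this kind of data are filtered by confidence, CpG islands lose more than their share. Sites can fall below a minimum number of calls while mean coverage still looks ample. Someone measuring methylation at your 600 islands would need to count the sites that meet their minimum before filtering but not after, separately for each genomic context.

You, however, are giving aligned reads to a structural variant caller. The facility's filter discards methylation calls and leaves the reads intact. A read with an uncertain methylation call still has its bases and its alignment, including any gap or split that reveals a deletion. None of your evidence is removed.

So follow the ordinary procedure:

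1. Make a BED file of the islands and their flanks, since a deletion's breakpoints may lie outside the island itself.
2. Compute aligned depth over those intervals, using the same mapping-quality and alignment settings as your variant caller.
3. Compare that depth with the read support your caller requires. Remember that a heterozygous deletion will appear in only about half of the reads.
4. Inspect intervals with low depth. A dip could be poor coverage or the very deletion you are seeking, so look at the flanks and at split or gapped alignments.
5. Report any islands that have too few reads to assess, so that nobody takes them for confirmed negatives.

You have no reason to change the methylation caller or its threshold for this analysis. Keep the facility's pipeline, judge coverage by aligned depth, and go ahead with the deletion calling.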